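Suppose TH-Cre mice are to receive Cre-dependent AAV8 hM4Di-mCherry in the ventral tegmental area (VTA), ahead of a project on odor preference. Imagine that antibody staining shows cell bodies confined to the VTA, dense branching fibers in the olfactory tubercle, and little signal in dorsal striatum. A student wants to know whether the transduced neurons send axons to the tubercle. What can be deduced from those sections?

Start by asking whether the conclusion rests on label that is present or label that is missing. Here it rests on dense fibers in the tubercle.

To see why that settles it, follow how the signal arises. A transduced neuron makes the fusion protein, some of that protein reaches its axon, and the antibody reveals it wherever there is enough to detect. A labeled fiber therefore requires both an axon and sufficient receptor.

A dark region could lack either one. That is why faint dorsal staining cannot show that a region escapes systemic CNO, particularly as unfused mCherry can label more striatum than the fusion in these mice. A claim of exclusive targeting would need a matched unfused reporter.

A clearly labeled region meets both requirements, so the axons must be there. The labeled cell bodies lie in the VTA, which identifies their source, and undetected branches elsewhere would alter neither fact. The student should conclude from these sections that the transduced VTA neurons project to the olfactory tubercle.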